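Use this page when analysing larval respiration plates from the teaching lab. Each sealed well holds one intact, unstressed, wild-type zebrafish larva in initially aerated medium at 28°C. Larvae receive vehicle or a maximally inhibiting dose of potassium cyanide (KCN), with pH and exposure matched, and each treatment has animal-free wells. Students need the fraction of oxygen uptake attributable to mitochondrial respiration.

1. Confirm the species. In unstressed animals with alternative oxidase (AOX), cyanide or salicylhydroxamic acid (SHAM) alone can raise uptake, so AOX is judged by what SHAM removes under cyanide. Zebrafish lack AOX, so ordinary subtraction applies.
2. Subtract each treatment's blank to remove background consumption.
3. Check that KCN lowered uptake. Reports of stimulation are mixed even in animals with AOX, and here you should expect a fall.
4. Report [rate(vehicle) − rate(KCN)] / rate(vehicle). This estimates the mitochondrial fraction because no alternative oxidase bypasses the block.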